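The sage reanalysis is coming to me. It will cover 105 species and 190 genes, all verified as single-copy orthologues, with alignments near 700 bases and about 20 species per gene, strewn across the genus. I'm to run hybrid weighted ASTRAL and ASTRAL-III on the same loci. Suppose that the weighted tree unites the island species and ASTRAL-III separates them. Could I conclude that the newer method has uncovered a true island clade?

Hidden paralogy would be most people's first suspect, but the orthology verification lets me put it aside. What bothers me is that I'd be settling a disagreement by reputation, on data where blanks far outnumber entries. Knowing which tool is usually better helps only under the conditions where that ranking holds, and extreme incompleteness can upset it.

With 20 of 105 present, I'm at 81% missing. Between 20% and 60% random absence, I'd have good grounds to lean towards hybrid weighted ASTRAL. Near 80%, ASTRAL-III can be the more accurate. Why is an open question, and the evidence is too slender to declare ASTRAL-III right instead. The island clade might be real, or it might be a new error that I'd be writing up as a single colonisation. All I could conclude is that the grouping depends on the method.

Before saying more, I'll tabulate the absences gene by gene and confirm their spread, since clade-bound loci would steer me to support-weighted ASTRID. For scattered gaps on this scale, I need Asteroid and unweighted ASTER alongside ASTRAL-III, all on the original gene trees. If all three separate the island species, I won't claim the clade. If they disagree, I'll give Asteroid somewhat more credence, as usually the most accurate of the three, but report the grouping as unsettled.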